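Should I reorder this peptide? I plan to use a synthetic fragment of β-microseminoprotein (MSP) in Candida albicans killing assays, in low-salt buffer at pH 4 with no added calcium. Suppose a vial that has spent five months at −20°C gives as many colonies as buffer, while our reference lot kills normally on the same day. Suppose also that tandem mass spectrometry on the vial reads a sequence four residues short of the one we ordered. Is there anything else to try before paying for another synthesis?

Reorder it, and send the supplier your spectra. The vial holds the wrong sequence, so no adjustment to the assay will make it the reagent you need.

There is a case in which a negative plate deserves a second try. Purified MSP can appear inactive against C. albicans in acidic buffer without added calcium, and then kill when EDTA is included. On thinner evidence, its synthetic peptides can fade in the freezer and recover with EDTA too. If your peptide were correct and intact, I would have you test it with equimolar EDTA, beside EDTA alone, before spending anything.

Your four missing residues settle the matter, however. A chelator binds metals and cannot put amino acids back. Even if the mixture killed, you would be measuring a different peptide from the one you meant to study. Your reference lot also shows that the assay is working.

Replace the lot, confirm the sequence of the new one, and test it against buffer in the ordinary way.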